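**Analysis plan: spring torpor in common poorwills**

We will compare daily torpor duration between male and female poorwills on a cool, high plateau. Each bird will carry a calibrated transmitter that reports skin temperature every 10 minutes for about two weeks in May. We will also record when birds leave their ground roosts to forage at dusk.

We will pool each bird's valid readings and score torpor below its 80th percentile minus 3°C. Birds may remain cold for days or show cool skin at departure, so a modal or pre-departure reference could lower the threshold and conceal torpor.

Before scoring, we will plot each percentile on its trace to verify that it marks real warmth, which requires over roughly a fifth of readings to be warm. Where it does not, durations will be reported as lower bounds. Because this rule comes from bats and lacks physiological validation, we will also try other percentiles and margins.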